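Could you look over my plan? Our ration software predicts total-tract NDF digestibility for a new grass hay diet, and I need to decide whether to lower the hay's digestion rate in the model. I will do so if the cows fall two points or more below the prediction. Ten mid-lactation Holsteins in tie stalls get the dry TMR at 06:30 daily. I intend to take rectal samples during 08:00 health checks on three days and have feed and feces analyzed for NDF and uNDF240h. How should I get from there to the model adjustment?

Move the collection to 14:30 before you touch the model. Fecal uNDF240h cycles daily, proportionally more than fecal NDF does. With your feeding routine, both the marker and the digestibility calculated from it tend to be lowest 0–4 hours after delivery and near their peak at about 12 hours. Your health checks fall in the trough, which could cost roughly one to three points and trigger an adjustment the hay doesn't deserve. Ten cows and three mornings would only repeat that error.

1. Sample each cow at 14:30, eight hours after feeding, on three days. Alternatively, sample at 18:30 and at the next 06:30 delivery, and average each pair.
2. Using dry matter concentrations, calculate NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
3. Average by cow, then compare the herd mean and its uncertainty with the prediction.

The evidence for these times is limited, and the bias is too uncertain to add back as a correction. If your decision is close, sample several cows every three hours around the clock, pool equal dry weights by cow, and check the 14:30 values against those pools.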